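Blend something that changes with something that doesn't, and the change shrinks. Take the illusion in which your hand and a rubber one are stroked together. Using a wrong-sided rubber hand reduces the feeling that it is yours, but the feeling of touch on both persists. A study averaging those ratings loses much of its power, so its size should be planned around ownership alone.

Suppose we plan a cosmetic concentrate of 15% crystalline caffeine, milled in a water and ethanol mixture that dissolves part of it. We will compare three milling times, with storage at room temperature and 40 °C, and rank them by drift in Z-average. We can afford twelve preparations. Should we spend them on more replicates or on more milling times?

Before counting replicates, ask what the outcome lumps together. The persistent nanoparticles resemble the touch ratings, while any large crystals resemble ownership, the part that responds. Drift could understate deterioration, and we might rank a failing batch first. There is one difference. Extra participants can rescue a diluted effect, but extra readings may never reveal crystals that settle out of the measurement.

Concentrated azelaic acid can grow needles while Z-average, polydispersity and zeta potential remain acceptable. The finest batches seem most vulnerable, particularly when warm, probably because smaller crystals are more soluble. For caffeine, that gives us reason to check.

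So make four independent preparations at each milling time, and let microscopy supply the primary outcome. Examine them undiluted and redispersed at 200× and 500×, scoring needles over 2 µm. Count fresh failures separately, store the rest sealed for ten days at both temperatures, and score again. Rank only what remains needle-free.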